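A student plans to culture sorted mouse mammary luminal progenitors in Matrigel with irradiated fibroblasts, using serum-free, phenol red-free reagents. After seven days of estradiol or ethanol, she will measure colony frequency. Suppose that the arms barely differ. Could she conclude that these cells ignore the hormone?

The familiar objection, that phenol red is weakly estrogenic, doesn't apply to her reagents.

However, her sole baseline is a substantial treatment in itself, and if it drives the same outcome, the contrast fades. Psychologists meet this when a supposedly neutral nature video makes control volunteers feel detached, shrinking the apparent effect of a procedure meant to cause detachment.

Her fibroblasts may likewise produce a false negative. With human breast progenitors, they can raise frequency themselves and probably hide a twofold estradiol response. Even there labs differ, and in mice this is only a suspicion.

She should repeat both arms with and without feeders at equal epithelial density, comparing each with input. Human progenitors persist alone at 50,000 per 50 µL gel, a starting point for a mouse survival pilot. She should also try PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps day seven. Even in human cultures, where PGR usually rises, flat PGR and TFF1 alone don't establish unresponsiveness.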